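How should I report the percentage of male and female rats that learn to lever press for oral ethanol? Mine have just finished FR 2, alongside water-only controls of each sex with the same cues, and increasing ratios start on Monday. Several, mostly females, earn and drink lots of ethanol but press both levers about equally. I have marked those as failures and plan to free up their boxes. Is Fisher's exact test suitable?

The test is fine, but keep those rats running. Pressing both levers pays well while ethanol is cheap, and removing them could exaggerate a sex difference.

Define substantial intake from your water controls: deliveries must exceed the upper 95% confidence limit of the same-sex mean for those sessions. Everyone above it starts Monday. Any of your "failures" that then presses active at least twice as often as inactive, over a window you fix today, is a late acquirer. This idea rests on sparse nicotine evidence, so show your percentages both before and after adding them.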